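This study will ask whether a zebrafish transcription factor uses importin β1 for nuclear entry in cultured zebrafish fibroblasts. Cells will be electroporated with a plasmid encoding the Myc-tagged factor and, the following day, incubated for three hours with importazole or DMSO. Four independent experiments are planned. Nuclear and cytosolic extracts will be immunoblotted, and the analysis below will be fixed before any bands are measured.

**Essential comparison.** Nuclear loss will be judged against any general fall in expression. Importazole can rapidly reduce levels of transiently expressed proteins, which could both mimic nuclear exclusion and hide cytosolic accumulation. Every experiment will therefore include a non-nuclear Myc-tagged protein, driven by the same promoter, under both treatments. Its cytosolic response will estimate the general fall, and its nuclear signal will mark background.

**Primary outcome.** After confirming fraction purity, we will normalise nuclear Myc to lamin (N) and cytosolic Myc to GAPDH (C). Each experiment will yield R = (N_drug / N_DMSO) / (C_drug / C_DMSO). Values from nuclear bands near background will be flagged as unreliable.

**Decision rule.** Import dependence will be supported if R is reproducibly below one without comparable nuclear loss in the control, even if both bands weaken. Proportionate losses will be read as reduced abundance.

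**Assumption checks.** The decline has limited support from human cells, with conflicting findings, and may not occur in fish cells. We will quantify both constructs in whole lysate to see whether they fall, and whether they fall alike. A marked drop will prompt viability testing and milder treatment.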